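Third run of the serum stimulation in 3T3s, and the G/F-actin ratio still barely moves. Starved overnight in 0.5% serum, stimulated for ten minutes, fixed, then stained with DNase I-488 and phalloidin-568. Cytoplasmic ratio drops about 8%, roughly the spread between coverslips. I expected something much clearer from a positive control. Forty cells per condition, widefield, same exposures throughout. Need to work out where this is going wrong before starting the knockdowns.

My best bet is that the stain is compressing a real change. Before repeating the experiment, I need to know how much range the assay has. The suspects, in order:

- Fixation and background. Monomer washes out of lightly fixed cells, while DNase I also binds DNA, adding nuclear haze in widefield. It labels filament pointed ends and mitochondria too, so even the cytoplasmic signal isn't all monomer. I'll fix in methanol-free 4% formaldehyde for 15 minutes, permeabilize in 0.1% Triton for exactly five, and stain everything from one mix.
- Timing. Polymerization starts within a minute or two, so I could be missing the peak. I'll try 0, 2, 5, 10 and 30 minutes with prewarmed 15% serum.
- An active baseline. If the starved cells still have thick stress fibers, I'll wash twice and starve for 24 hours in 0.2% serum, at matched, subconfluent density.

First I can reanalyze the existing images, subtracting background, excluding a generous margin around the nucleus, and integrating each channel separately. If phalloidin rises while DNase I stays flat or scatters, the monomer stain is suspect. If neither moves, the stimulation is.

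The next run gets two checks:

- For assay range, I'll use 1 µM latrunculin B and 0.5 µM jasplakinolide, separately, for 30 minutes. Jasplakinolide competes with phalloidin, so only the DNase I channel counts there.
- For the serum response, I'll stain sister coverslips for MRTF-A, which should go from cytoplasmic to nuclear within about ten minutes.

If MRTF-A is already nuclear, I need better starvation, and if it stays cytoplasmic, fresh serum. If it moves but the drugs barely shift DNase I, the stain is at fault. In that case I'll wash the monomer out of live sister cells before fixing (1% Triton in cytoskeleton stabilizing buffer, 3 to 5 minutes). Whatever DNase I still stains estimates the background diluting my change. If both checks work, the serum effect is probably just small by this measure, and I need three or four coverslips per condition rather than more cells.

If serum still doesn't clear the noise, I'll score the knockdowns by MRTF-A localization, backed by blots of soluble and pelleted actin (F-actin stabilizing buffer, 100,000 g, one hour, 37°C).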